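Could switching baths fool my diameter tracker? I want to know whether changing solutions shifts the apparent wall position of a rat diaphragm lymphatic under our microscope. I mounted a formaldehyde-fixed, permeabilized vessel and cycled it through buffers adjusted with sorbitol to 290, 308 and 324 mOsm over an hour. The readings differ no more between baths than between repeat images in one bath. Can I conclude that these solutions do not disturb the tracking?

Yes, within the repeatability you measured. Sorbitol causes trouble when you count contractions in living lymphatics, because it can lower their frequency independently of osmolarity. Changing its concentration then changes two influences at once. Your vessel is fixed, so it has no rhythm to suppress, and your question is purely optical. Comparing the differences between baths with the scatter of repeat images is the right test, and the hour of exposure does not undermine it. Report that scatter as your detection limit, along with the focus, lighting and threshold settings.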